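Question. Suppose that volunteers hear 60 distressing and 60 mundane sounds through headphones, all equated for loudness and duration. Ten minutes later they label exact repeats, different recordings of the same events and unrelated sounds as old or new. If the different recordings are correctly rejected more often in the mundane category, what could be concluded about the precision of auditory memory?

Model answer. Unequal audibility is an unlikely explanation, because loudness and duration are equated.

The weakness is that the measure responds to more than precision. When groups differ in a second influence on a score, that difference passes for the property under study. Gene-silencing RNAs, for example, can look weaker when their targets lie far from the fluorescent gene in a long reporter, possibly because translation continues after distant cutting.

Here the second influence is how readily the studied sound is retrieved. If mundane sounds are less often recalled, their variants will seem novel, and poor retrieval will be reported as superior precision. This is a suspicion for sounds, although for scenes different indices can rank emotional and neutral material oppositely.

We could conclude only that mundane variants draw more "new" responses, which combine unretrieved originals with detected changes. To separate these, offer "old", "similar" and "new", with unrelated sounds in both categories. For each listener and category, subtract the proportion of unrelated sounds called "similar" from the proportion of variants called "similar". A real precision advantage should appear on that index, whereas retrieval failure should appear as extra "new" responses.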